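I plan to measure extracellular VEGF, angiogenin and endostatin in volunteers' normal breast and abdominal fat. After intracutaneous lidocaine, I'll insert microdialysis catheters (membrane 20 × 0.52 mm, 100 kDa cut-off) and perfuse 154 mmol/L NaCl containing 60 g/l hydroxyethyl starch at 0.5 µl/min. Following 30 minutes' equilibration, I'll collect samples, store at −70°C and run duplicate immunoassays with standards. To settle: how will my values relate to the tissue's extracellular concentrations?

The values will substantially underestimate the extracellular concentrations, probably by severalfold to tens of times, and should be reported as dialysate concentrations.

Even at 0.5 µl/min, perfusate spends only a few minutes behind the membrane. That can bring small solutes such as glucose towards equilibrium, but proteins diffuse slowly through tissue and pores, and some adsorb to the catheter. The 100 kDa cut-off does not mean that smaller proteins pass freely. As a rough estimate, recovery will be a few percent to perhaps 20%, and probably lower for dimeric VEGF (about 40 kDa) than for endostatin (20 kDa) or angiogenin (14 kDa). Ratios between the proteins will therefore be distorted too.

The starch limits fluid loss, the 30-minute wait allows some settling after insertion, and the standards calibrate the immunoassay. None corrects for incomplete recovery.

Measure each protein's recovery in vitro at 37°C with the same catheter, perfusate and flow, treating it as only a guide to recovery in tissue. Absolute values need in vivo calibration. Comparing one protein between breast and fat remains useful if recovery is similar at both sites.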